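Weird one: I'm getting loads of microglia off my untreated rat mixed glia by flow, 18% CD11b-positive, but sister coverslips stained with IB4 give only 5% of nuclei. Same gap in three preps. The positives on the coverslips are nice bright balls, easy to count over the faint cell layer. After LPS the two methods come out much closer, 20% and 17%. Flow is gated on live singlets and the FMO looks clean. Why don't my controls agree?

My bet is that you're undercounting on the coverslips, and that the missing microglia are in that faint cell layer. IB4 lights up round, amoeboid microglia but can stain flat or ramified ones weakly, especially within or beneath the astrocytes. LPS tends to make them brighter and easier to recognize, which would explain why imaging jumps from 5% to 17% while flow barely moves.

The quickest check is to reimage an untreated coverslip with a short z-stack, letting the balls saturate, and look for thin, branched cells around small, dense nuclei. To settle it, co-stain for Iba1. Fix in 4% PFA for 15 minutes, block in 5% serum with 0.1% Triton, and use rabbit anti-Iba1 at 1:500 to 1:1,000 overnight at 4°C. Count nuclei within Iba1-positive cells in random fields before looking at the lectin channel. If you get near 18%, with the extras being IB4-dim, switch to Iba1 for counting. If you keep IB4, include about 0.1 to 1 mM calcium in the buffer, since binding depends on it.

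If Iba1 also gives about 5%, flow is probably enriching for microglia. Astrocytes clump and die during harvest, so the filter and live singlet gate remove them preferentially, and a clean FMO won't reveal that. Compare absolute microglia per square centimeter using counting beads. Matching microglial numbers with too few CD11b-negative cells means astrocyte loss, which more complete dissociation with DNase and gentle trituration should reduce.

Less likely, loosely attached microglia are washing off during staining. Compare phase images before and after, and if so, add an equal volume of 8% PFA directly to the medium. Should the gap persist, run both methods from the same surface, as glass and plastic can support different cultures.

Until this is settled, don't read 5% to 17% as LPS-driven proliferation. If the cells remain hard to separate, nuclear PU.1 staining gives a count that doesn't depend on their shape.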